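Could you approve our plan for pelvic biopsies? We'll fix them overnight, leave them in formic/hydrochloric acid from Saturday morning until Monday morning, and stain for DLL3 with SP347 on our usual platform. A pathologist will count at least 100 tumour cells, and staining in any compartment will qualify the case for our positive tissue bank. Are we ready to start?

Not quite yet, though the reason lies upstream of the stain. You are accepting every signal that follows a long, corrosive treatment. Processing like that can generate signal as well as strip it away, so survival doesn't prove authenticity. Your weekend soak could put non-expressing tumours in the bank and leave faint expressers out.

With SP347, two days in that mixture can turn negative cells membrane-positive despite prior fixation, while fading true expression. We don't know why, and the evidence is from cell lines. Have your pathologist record granular cytoplasmic staining, the typical genuine pattern, separately from membranous staining. Hold membranous-only cases as indeterminate, however many cells stain. Better still, embed any soft tumour before Saturday's acid step, so that you have undecalcified tissue to settle those cases.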